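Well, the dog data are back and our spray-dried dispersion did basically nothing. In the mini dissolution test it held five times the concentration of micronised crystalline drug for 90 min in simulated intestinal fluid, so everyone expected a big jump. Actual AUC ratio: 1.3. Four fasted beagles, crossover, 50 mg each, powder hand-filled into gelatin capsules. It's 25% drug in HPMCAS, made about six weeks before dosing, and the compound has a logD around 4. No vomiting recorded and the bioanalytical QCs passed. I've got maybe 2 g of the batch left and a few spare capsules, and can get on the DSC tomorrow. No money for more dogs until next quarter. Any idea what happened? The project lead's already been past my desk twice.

My best bet is that the powder formed a poorly wetted plug in the capsule, which a loose-powder test would miss. In order, I'd consider:

1. The capsule didn't disperse. Blend with roughly equal parts mannitol or microcrystalline cellulose plus 5 to 10% croscarmellose, or dose a fresh suspension in 0.5% methylcellulose.
2. The dispersion crystallised during storage. Remake it and store it cold with desiccant, dropping to 10 to 15% loading if necessary.
3. The test oversold the advantage. At logD 4, it may have counted colloidal drug, or dog bile may already solubilise the micronised material well. Ultracentrifuge the samples and check any IV data, since crystalline bioavailability above about 60% leaves little room.

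Tomorrow, compare a spare capsule, loose aged powder and micronised drug at matched doses, with 30 minutes at pH 2 followed by FaSSIF for three hours. Watch for a lump. If only the capsule fails, it's the first cause. If the powder also fails, look for drug melting by modulated DSC and birefringence under polarised light, as DSC can miss slight crystallinity. If both perform, pursue the third.

Check individual dog profiles too, and keep 1 g desiccated for redosing. Tell your lead that two days of bench work should narrow this down.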